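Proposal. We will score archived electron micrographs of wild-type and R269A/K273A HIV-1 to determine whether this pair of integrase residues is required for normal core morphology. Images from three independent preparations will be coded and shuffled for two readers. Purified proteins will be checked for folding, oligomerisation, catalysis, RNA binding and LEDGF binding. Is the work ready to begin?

Review. Subjective scoring is the obvious objection, and coding the images answers it. I also considered whether the perturbation has several consequences, because crediting them all to one activity inflates its importance. An inhibitor of the kinase S6K1, for instance, changes both its activity and its phosphorylation, and so cannot by itself show that catalysis is needed.

These substitutions do impair binding to the host protein INI1/SMARCB1 about as much as to RNA, and the listed controls would miss that. A proposal blaming abnormal cores on RNA would need INI1 measurements and a way to separate the two.

However, that error requires a claim about a particular partner. The stated aim concerns the residues, and they are required whichever partner acts through them. Microscopy of this mutant is a sound test of that. Proceed as written, and report the fraction of abnormal cores in each preparation.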